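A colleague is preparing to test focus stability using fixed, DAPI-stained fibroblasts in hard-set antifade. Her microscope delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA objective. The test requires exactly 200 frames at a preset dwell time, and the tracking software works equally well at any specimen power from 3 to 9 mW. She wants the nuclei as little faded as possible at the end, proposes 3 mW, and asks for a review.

Set the lowest power at which the software tracks reliably, just as she proposes. The frame count and dwell time are fixed, so the nuclei will be illuminated for the same length of time whatever she chooses. The power with the slowest fading will leave the most signal.

Choosing low power can be needlessly cautious when someone is free to trade brightness against exposure time. In this preparation, tripling power within 2.5–10.5 mW speeds fading about 3–9 times, well short of the 27 times expected from a cubic rule. Since a brighter scan can also finish sooner, that person should compare fading at equal photon counts before settling for a slow acquisition.

Her scan cannot finish sooner, and extra photons would not improve her test. Fading per frame increases with power under either rule, so the steepness of the increase cannot change her choice. She has no need to compare powers. The plan is approved as written, with 200 frames at 3 mW and the preset dwell time.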